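A neuroscientist would naturally assume that an estimator built for incomplete sampling is indifferent to neuron count. Yet when slow imaging follows a small, fixed set of cells, it underestimates how strongly activity propagates. Animals with more recorded neurons can then seem to have different brain dynamics.

Psychologists meet something similar when they count choices of the poorer option as exploration. After rewards switch, the poorer option is the old favourite, so people with strong habits look adventurous. Both scores respond to a second quantity that their names never mention.

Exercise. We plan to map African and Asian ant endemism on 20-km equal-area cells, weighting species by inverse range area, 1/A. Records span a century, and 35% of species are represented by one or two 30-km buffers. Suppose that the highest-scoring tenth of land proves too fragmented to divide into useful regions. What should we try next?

Solution. Ask what else feeds the score, since cases that differ in that input will seem to differ in the target property. Like neuron count or habit, scarcity of records enters uninvited. It shrinks mapped ranges and so inflates apparent rarity. Many fragments are therefore likely to be collecting sites, and merging them would enshrine false centers.

Animals with too few neurons can be excluded, but excluding poorly recorded ants would discard real endemics too. Keep every species and damp its weight on a scale much larger than a buffer. Begin with 1/(A + c), taking c = 60,000 km², roughly twenty buffer areas. This is a visual choice from global maps, so compare 0, 5,000, 15,000, 30,000 and 120,000 as well. Select the smallest value at which specks around collecting sites mostly disappear and established small centers survive.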